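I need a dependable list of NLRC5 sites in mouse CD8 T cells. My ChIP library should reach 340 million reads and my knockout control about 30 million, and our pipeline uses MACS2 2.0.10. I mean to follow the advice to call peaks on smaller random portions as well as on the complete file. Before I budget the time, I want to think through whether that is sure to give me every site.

Most people would simply call the complete file, but here that yields only about half the peaks that subsets do. I'll call five random 30-million-read subsets alongside it, keeping the control and defaults identical, and compare coordinates. Recurring peaks that the full call lacks will need a biological replicate or ChIP-qPCR against the knockout. I expect roughly an ordinary replicate's count, though weak sites can still escape, so I'll inspect likely targets. If the extra peaks hold up, I'll use the subsets. If nothing recurring is missing, I'll keep every read.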